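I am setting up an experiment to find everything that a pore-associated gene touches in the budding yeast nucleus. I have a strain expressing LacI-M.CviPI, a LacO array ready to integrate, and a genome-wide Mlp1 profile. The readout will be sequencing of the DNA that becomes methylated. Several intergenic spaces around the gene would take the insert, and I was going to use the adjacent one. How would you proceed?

Let the Mlp1 profile choose the space. Pick one about 7–9 kb from your gene's pore attachment site, and make sure that no other peak lies closer on either side. A longer stretch of chromatin probably lets the bound enzyme roam and mark more partners. Inserting within about 3 kb can cost you most of your long-range hits, sometimes over nine tenths, while neighboring DNA still labels well. If you do use the adjacent space and find little, move out past 6 kb before believing that the gene has few partners.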